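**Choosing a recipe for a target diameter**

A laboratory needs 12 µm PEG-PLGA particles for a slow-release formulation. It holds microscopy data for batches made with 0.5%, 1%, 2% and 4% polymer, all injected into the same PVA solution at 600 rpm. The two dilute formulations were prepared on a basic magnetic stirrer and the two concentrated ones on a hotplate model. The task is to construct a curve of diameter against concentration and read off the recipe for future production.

A single curve through these points would treat any difference between the stirrers as an effect of concentration. Models with matching settings can yield diameters about a third apart, which here means several micrometers. The curve could be too steep or too shallow, and the chosen recipe could miss the target on both machines.

Close replicates offer no protection, because they share their instrument's bias. Nor is it enough to argue from the approximate 1/rpm dependence of diameter that the necessary speed error is implausible. The setting does not measure delivered agitation, which may also depend on the motor, magnetic coupling and plate design.

Build the curve as follows, giving priority to the first two steps.

1. Choose the stirrer that will be used in production. Fix the vessel, bar and needle as well.
2. Remake on that stirrer the concentrations previously prepared on the other, with three independent batches each. Until this is done, label the existing series as varying in both concentration and equipment.
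3. Calculate a mean diameter for each batch. Batches are the replicates, since particles from one beaker share a history.
4. Plot log(mean diameter) against concentration using only the chosen stirrer's data, and interpolate to log(12), with diameters in micrometers.
5. If production requires both stirrers, prepare every concentration on both and fit log(mean diameter) = formulation + stirrer + interaction. Confirm that the concentration trend appears within each. Where the curves differ, derive a separate recipe for each instrument.
6. Verify the selected recipe with three independent batches and at least 200 measured particles, inspecting their shape too. Keep it as a reference and repeat it after any hardware change.

Do not shorten this procedure by adjusting the old values by a third. That estimate comes from very limited evidence and shows only what is possible. The direction and size of the shift must be measured at the laboratory's own speed and viscosity.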